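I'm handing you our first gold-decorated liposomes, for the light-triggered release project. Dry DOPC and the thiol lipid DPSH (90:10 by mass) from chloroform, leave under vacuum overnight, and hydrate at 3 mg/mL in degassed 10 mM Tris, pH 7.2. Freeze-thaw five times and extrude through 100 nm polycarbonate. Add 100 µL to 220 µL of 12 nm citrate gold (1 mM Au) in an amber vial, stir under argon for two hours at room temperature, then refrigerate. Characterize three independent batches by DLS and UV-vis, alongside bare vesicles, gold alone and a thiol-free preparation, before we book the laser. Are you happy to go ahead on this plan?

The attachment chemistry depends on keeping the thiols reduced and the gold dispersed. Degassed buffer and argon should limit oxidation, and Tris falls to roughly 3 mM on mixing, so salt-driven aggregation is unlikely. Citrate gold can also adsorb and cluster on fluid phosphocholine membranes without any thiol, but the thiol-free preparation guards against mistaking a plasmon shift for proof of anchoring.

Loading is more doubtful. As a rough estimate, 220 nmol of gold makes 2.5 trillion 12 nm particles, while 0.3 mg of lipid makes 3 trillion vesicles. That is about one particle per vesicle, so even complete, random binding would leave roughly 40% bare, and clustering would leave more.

The ratio can be tuned later, but only if particles bind at all. Can they approach closely enough to form an Au–S bond? DPSH carries a negatively charged phosphate, and zwitterionic DOPC does nothing to offset it, so the vesicles have the same sign as citrate gold. The dilute buffer that protects the colloid also leaves this repulsion poorly screened. Most gold is therefore likely to remain free even with fully reduced thiols, and adding more would not remove the barrier.

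The recipe should change so that the surfaces attract. Include the cationic lipid DOTAP, starting near 65:25:10 DOPC:DOTAP:DPSH by mass, with matching DOTAP in the thiol-free preparation to show what electrostatic binding does alone. Verify that the extruded vesicles have a positive zeta potential, then add them to the gold and characterize as planned.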